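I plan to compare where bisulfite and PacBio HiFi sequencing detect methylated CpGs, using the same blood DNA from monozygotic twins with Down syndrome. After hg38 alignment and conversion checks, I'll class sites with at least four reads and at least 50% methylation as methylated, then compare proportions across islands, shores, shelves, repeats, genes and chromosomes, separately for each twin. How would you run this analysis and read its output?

Let's imagine that our regional picture came out wrong despite good alignment and conversion. Those checks can't see the step where we turn a methylation fraction into a yes or no, so could the 50% cutoff have created the pattern? It would need many sites to sit near that value. Blood methylation is strongly bimodal, with most CpGs high and most promoter island CpGs near zero. Moving the cutoff will shift some shore, imprinted and cell-type-specific sites, but it shouldn't reorder the main categories or manufacture broad agreement.

We should also ask who gets into the denominator. Bisulfite reads map poorly in repeats and cover sequence unevenly, so a site below four reads must count as unmeasured. That can noticeably change raw counts, but comparing proportions at jointly covered sites handles it. Trisomy gives chromosome 21 roughly 1.5 times the depth on both platforms, which doesn't itself raise its methylated fraction.

So we can run the plan as it stands. We merge strands, apply identical annotations, and report the methylated fraction of covered CpGs for each category and twin, both overall and at shared sites. A quick repeat at 30% and 70% documents the cutoff's influence. We should expect similar patterns from both platforms and twins, with islands and promoters low, shores intermediate, and shelves, gene bodies and repeats high. Extra HiFi calls in repeats that lack bisulfite coverage reflect access to those sites, while differences at well-covered shared sites reflect measurement disagreement.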